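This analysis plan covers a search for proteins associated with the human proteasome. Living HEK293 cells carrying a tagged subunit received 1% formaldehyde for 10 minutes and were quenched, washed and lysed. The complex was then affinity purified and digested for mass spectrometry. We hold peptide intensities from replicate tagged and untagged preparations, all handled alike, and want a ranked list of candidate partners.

Formaldehyde at 1% can aggregate proteins within 10 minutes when they are already purified and free in solution, where BS³ would be the better choice. Here the reagent met the complex inside intact cells and was quenched before purification, so that concern does not apply. We will keep the standard fixation and analyse the data as usual. We will filter identifications at a 1% false discovery rate, compare log intensities between tagged and untagged preparations, correct for multiple testing, and rank the significant proteins by enrichment.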